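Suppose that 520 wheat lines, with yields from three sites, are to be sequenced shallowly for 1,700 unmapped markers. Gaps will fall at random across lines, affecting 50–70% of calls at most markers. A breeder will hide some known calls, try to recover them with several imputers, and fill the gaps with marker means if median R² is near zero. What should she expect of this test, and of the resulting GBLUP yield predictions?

One might fear that poor lines will have more gaps and so bias the model, but here the gaps fall at random.

The real difficulty is that the test grades estimates one at a time, while the model uses them all together. Estimates that are nearly worthless singly can be useful in aggregate, because a little signal in each may add up while much of the noise cancels.

Here the estimates are imputed calls, and the aggregate is the relationship between lines. Marker means drag every line toward the population average. A multivariate imputer probably preserves more of the resemblance among relatives, although the explanation is unsettled. With this many gaps, the breeder may see poor recovery, especially if linkage disequilibrium is weak or the lines are distantly related, and her rule may then give her less accurate yield predictions than the data allow.

A median R² near zero does not show that imputation is useless for prediction. In cereal panels, the advantage over means tends to be largest under heavy missingness, just where recovery looks worst. She should keep markers with up to about 70% missing and impute all lines together, without phenotypes, by random forest regression with 100 trees per marker, leaving the values continuous. She should then run GBLUP on that matrix and on a mean-filled one, using identical, repeated cross-validation folds. The gain could be substantial, small or absent in her panel, so she should adopt whichever matrix better predicts the yields of the withheld lines.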